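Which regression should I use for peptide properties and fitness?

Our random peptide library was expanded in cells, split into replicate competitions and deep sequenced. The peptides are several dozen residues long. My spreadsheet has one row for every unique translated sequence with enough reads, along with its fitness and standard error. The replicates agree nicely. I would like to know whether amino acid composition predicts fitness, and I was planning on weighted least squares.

Best answer: One row per unique sequence, after expansion in cells, is the detail that matters. Mutated copies of one clone get separate rows and replicate nicely, so a single lineage could drive your slope.

Group the sequences first by single linkage on Hamming distance, including flanks, or edit distance if lengths vary. Scan cutoffs, pick one where the groups stop changing, and inspect their sizes. Then fit your regression with family as a random effect. Confirm the conclusion using only each family's most precisely measured member, meaning the one with the highest 1/SE².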